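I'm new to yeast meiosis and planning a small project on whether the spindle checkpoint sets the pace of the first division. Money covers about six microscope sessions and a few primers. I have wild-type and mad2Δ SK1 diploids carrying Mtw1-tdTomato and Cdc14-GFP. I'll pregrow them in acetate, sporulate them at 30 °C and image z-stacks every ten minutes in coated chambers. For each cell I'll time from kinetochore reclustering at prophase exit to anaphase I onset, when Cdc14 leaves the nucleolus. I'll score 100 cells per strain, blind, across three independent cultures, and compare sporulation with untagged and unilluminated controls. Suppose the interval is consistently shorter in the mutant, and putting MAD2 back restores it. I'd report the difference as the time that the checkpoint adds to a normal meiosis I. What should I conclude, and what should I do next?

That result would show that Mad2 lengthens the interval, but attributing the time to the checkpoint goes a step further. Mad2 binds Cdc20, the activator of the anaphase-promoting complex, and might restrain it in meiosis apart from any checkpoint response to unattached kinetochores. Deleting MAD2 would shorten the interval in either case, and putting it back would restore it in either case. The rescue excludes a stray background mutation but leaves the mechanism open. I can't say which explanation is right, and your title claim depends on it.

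There is also an earlier question: does the event that stops your clock mean the same thing in both strains? Cdc14 release stands in for anaphase, and a mutation could move the marker without moving the division equally. Logic takes us only as far as that doubt. Experimental evidence, though still limited, indicates that in mad2Δ, release often comes before the kinetochores even split into two clusters at metaphase I. Your difference could therefore exaggerate any acceleration, and rescue would reverse that effect too.

For now, conclude only that Cdc14 leaves earlier without Mad2. In your first movies, compare release with Mtw1 splitting in each cell, keeping those with reversed order. Spend the primers on Rec8-GFP in place of Cdc14-GFP, and score anaphase at the abrupt loss of bulk Rec8, reporting the intervals before and after splitting separately. Include mad3Δ with the same markers to address Mad2's other roles, and attribute to the checkpoint only a metaphase shortening that both mutants share.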